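Two tubes of virus, labelled "mutant" and "repaired", can read exactly as intended at the gene under study and still differ in many proteins. Stray mutations build up as stocks are isolated and propagated, and their effects get ascribed to the deliberate edit.

Official status is no protection either. The reference strain of the bacterium Gardnerella vaginalis fails to secrete detectable formate, probably owing to a truncated enzyme, and so can hide its species' ability to feed neighbours. Both kinds of stock have defects that their names don't disclose.

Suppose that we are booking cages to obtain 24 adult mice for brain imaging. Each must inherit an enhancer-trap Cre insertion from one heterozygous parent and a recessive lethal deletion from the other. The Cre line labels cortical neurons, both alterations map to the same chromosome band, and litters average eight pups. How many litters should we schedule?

Simple arithmetic says twelve, but it trusts the Cre line as others trust the tube or the reference strain. If the insertion has broken an essential gene within the deleted stretch, the desired pups would have no working copy, and the schedule would overestimate the yield.

That remains a suspicion in these mice, but it happens in flies. The driver 109-30-Gal4 is inserted in *sickie* and fails to complement the lethal sick^NP0608. It must be counted as a mutant, since a cross predicting one third double carriers gives about none. So map the Cre insertion and genotype a few pilot litters at weaning. Book cages using the surviving fraction, and if double carriers stay absent, switch to a Cre line inserted elsewhere.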